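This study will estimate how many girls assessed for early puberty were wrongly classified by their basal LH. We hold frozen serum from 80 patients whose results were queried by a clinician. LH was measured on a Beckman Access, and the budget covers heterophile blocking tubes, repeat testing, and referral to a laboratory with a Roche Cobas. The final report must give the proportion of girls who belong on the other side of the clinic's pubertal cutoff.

The obvious analysis would take each blocked result as the true LH and count the cutoff crossings. We will not do this, because the tubes can falsely elevate Beckman LH. Most sera shift little, but a substantial minority rise between twofold and about fortyfold while remaining steady on Roche. Prepubertal girls could therefore be relabeled as pubertal by the treatment itself.

1. We will check the assay insert for anti-mouse components, which are suspected of interacting with the blocker's mouse antibodies. If they are listed, untreated sera will go to Roche first.
2. We will measure untreated and blocked aliquots on both instruments, alongside several interference-free controls. Evidence on the artifact's frequency is thin, and one control could easily escape it.
3. We will divide each blocked value by its untreated value, plot the ratios logarithmically, and tabulate their median, range, and proportions at or above 2 and at or below 0.5. A Wilcoxon signed-rank test will be reported, but nonsignificance will not excuse large individual errors.
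4. We will obtain the coefficient of variation (CV) from replicates and flag changes exceeding 2.8 × CV. For a CV of 5%, that limit is 14%.
5. We will estimate the usual offset between instruments from untreated pairs, so that ordinary calibration differences are not counted as misclassification.
6. We will check every flagged serum against Roche. A Beckman-only increase will be coded as a probable tube artifact and cannot change a girl's category. A decrease into agreement will be coded as probable interference.
7. We will follow up all discordant untreated pairs, since interference can exist even when blocking raises the result or leaves it alone. We will ask the manufacturer about blockers for interference against goat antibodies or alkaline phosphatase.

A girl will count as probably misclassified only when her untreated results disagree beyond offset and imprecision, and the offset-adjusted Roche value changes her category. Roche is a comparator rather than a reference method, so these cases will also receive clinical review.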